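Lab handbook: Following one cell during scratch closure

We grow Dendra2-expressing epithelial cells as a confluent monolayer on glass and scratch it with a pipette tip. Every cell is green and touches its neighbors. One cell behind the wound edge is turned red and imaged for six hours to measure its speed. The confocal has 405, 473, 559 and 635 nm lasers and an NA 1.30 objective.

Use ordinary 405 nm conversion. That light causes trouble when expressing cells are stacked along the beam, and primed conversion with blue and red light is then worthwhile. In this monolayer, the beam meets only glass and medium below and above the target.

1. Focus on the chosen cell with dim blue light, to limit bleaching.
2. Record the red channel with 559 nm excitation, so that you know the starting background.
3. Draw a small region well inside the cell's outline. The margin protects the cells beside it, which are the only neighbors at risk.
4. Scan that region briefly with low 405 nm power. Conversion through the cell's full height is useful, because it adds signal.
5. Check the red channel and repeat until the cell is easy to follow. Stop there, because excess violet light can damage cells.
6. Confirm that adjacent cells remain at background, so that the track has one owner.
7. Start the time series, and divide path length by elapsed time to obtain the mean speed.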